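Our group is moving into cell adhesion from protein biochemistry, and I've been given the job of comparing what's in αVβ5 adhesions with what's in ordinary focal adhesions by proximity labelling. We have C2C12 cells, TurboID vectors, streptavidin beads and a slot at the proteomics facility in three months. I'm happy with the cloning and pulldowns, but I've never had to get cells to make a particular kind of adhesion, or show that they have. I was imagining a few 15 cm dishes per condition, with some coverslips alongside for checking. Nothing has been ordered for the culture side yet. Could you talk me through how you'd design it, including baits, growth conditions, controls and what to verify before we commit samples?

I'd compare β5-TurboID with paxillin-TurboID under identical culture conditions. Because β5 also enters focal adhesions, first get it mostly outside them by growing the cells on thin fibrillar collagen I. In C2C12 this gives large networks in one to three days, whereas vitronectin, although it is the ligand, gives focal adhesions first and can take ten.

1. Tag β5 at its cytoplasmic C terminus and make stable, low-expressing pools. Include membrane-targeted and cytosolic TurboID controls, plus untransduced cells.
2. Order one serum lot, rat-tail collagen I, vitronectin, biotin, fluorescent streptavidin and antibodies against vinculin, AP2, αV, stonin1 and your tag (mouse β5 antibodies are often unreliable).
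3. Neutralise the collagen on ice, spread thinly, set for 30 minutes at 37 °C and keep wet. The speed advantage isn't firmly established, so pilot it against vitronectin and uncoated surfaces over days one to four, in DMEM with 10% FBS. Avoid fibronectin and Matrigel, which suppress networks. Stay below 70% confluence to avoid differentiation.
4. Look for β5 networks with stonin1 but little vinculin. They are mostly clathrin-free, so score AP2-positive plaques separately. Check on pieces of your actual dish plastic, since glass coverslips may behave differently.
5. Try 50 µM biotin for 10 to 30 minutes, with no-biotin controls. Commit once streptavidin staining follows the intended structures and a trial pulldown shows talin with paxillin, and stonin1, Numb or Dab2 with β5.
6. Collect four independent replicates, starting with two or three dishes each. Lyse directly in the dish with SDS-containing buffer, because adhesions stay behind when cells are lifted.

If β5 remains too mixed, add a 10 µM Y-27632 arm for an hour to remove most focal adhesions. Aim to fix conditions by week eight.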